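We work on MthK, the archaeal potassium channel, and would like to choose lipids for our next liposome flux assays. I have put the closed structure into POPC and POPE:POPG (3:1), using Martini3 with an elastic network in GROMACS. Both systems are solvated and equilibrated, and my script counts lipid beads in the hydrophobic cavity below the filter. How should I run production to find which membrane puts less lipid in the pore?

Add a dry-cavity version of each membrane before you start production. A hydrophobic cavity that would empty atomistically can remain flooded in your model. Retained water can keep tails out and make one membrane look better, although the two might be indistinguishable once it leaves.

Remove the cavity waters, then give all water beads a spherical flat-bottomed position restraint with a negative radius. Set their reference coordinates to the centre of a ring of pore-lining backbone beads. Try −1.1 nm, a value suited to BK, and adjust radius and force constant until water is missing only from the cavity. Because the sphere stays put, use backbone restraints near 1 kJ/mol/nm² in all four setups and watch for drift.

Give each setup tens of microseconds across independent builds. Have your script separate water, headgroups, tails and individual lipids, then rank the membranes once wet and once dry. An advantage seen only when wet may not apply to fully closed MthK.

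This approach has little testing behind it, so check MthK's hydration atomistically if you can.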